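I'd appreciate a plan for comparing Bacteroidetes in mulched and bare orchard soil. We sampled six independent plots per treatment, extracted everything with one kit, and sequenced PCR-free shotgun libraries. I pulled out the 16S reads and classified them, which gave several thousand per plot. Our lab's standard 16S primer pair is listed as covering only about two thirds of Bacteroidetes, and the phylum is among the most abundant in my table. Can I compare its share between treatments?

In amplicon data, a group's read share depends on how well it amplifies relative to everything else in the tube. That is why predicted coverage can point the wrong way, and why such data merit a qPCR check for gains and losses. Your libraries were PCR-free shotgun libraries, however. The 16S primers never touched this DNA, so their coverage has no bearing on your table, and you can make the ordinary comparison.

Apply the same quality filters and reference database to all twelve plots, count each read pair once, and remove chloroplast, mitochondrial and other nonbacterial assignments. Divide Bacteroidetes counts by total bacterial 16S counts for each plot. Graph the twelve proportions, then estimate the treatment difference and its confidence interval, with plots as the replicates. A beta-binomial model is suitable because it allows for unequal depth and variation between plots.

Report the result as a share of bacterial 16S gene copies in the extracted DNA. There is no need to rescore the primers or validate them by qPCR for this analysis.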